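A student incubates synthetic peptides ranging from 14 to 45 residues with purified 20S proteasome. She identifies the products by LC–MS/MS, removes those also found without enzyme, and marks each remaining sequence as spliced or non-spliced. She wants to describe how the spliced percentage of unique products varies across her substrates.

**Should longer substrates give higher percentages?**

Usually they give lower ones. Possible pairings multiply, but added interior mostly yields ordinary cleavage products, and there are still only two ends.

**How should she summarize her lists?**

She should calculate spliced fractions separately for products containing an original end and for internal products. These run near one half and one eighth, so pooling inflates apparent splicing in short substrates.

**Are her controls sufficient?**

No. Synthesis impurities can release splice-like peptides only upon digestion. She should exclude junctions found in faulty precursors in undigested stock and confirm key products using independently synthesized substrate.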